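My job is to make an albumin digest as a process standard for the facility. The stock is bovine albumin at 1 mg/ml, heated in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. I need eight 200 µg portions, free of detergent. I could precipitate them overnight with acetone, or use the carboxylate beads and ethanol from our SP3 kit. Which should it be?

I lean towards acetone because albumin is famously soluble, even in a fair amount of ethanol. But that reputation belongs to a form of the molecule that I won't be handling. Unfolding exposes buried surfaces, and changing the solvent alters which attractions and repulsions count.

My albumin has been heated in SDS. In ethanol it probably sheds some detergent and aggregates onto the beads, despite their negative charge. Trusting its native behaviour would make me overestimate the loss severalfold and spend a night producing pellets that may be awkward to redissolve.

In this very buffer, SP3 leaves under 10% of pure albumin unbound, so I'll use the beads and keep the pH at 6.0. Each 200 µl portion gets 40 µl of beads at 50 µg/µl and five minutes of mixing, followed by 400 µl of absolute ethanol and five minutes of shaking. After two minutes on the magnet and two 80% ethanol washes, I'll digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C at 1:100 each.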